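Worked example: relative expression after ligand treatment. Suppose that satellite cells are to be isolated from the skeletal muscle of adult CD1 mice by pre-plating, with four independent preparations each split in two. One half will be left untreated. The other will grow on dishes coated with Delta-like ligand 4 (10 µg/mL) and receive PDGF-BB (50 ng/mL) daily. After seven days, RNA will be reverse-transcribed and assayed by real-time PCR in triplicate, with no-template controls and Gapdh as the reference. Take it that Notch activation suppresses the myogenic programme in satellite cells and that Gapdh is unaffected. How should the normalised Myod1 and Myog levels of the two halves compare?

Relative PCR quantification is easiest to interpret in a uniform cell line, where the target and reference transcripts come from the same cells. Pre-plated muscle cultures only approximate this, because they are enriched for myogenic cells but retain some fibroblasts and perivascular cells. These contribute Gapdh with essentially no Myod1 or Myog, and PDGF-BB can stimulate their growth.

Such contaminants could therefore lower both normalised values by dilution. As a rough illustration, a fall in the myogenic share of RNA from 90% to 70% would reduce the signals by only 22%. Mimicking a fivefold repression would require that share to fall to 18%, which is a takeover that should be visible in the dishes. Splitting each preparation equalises starting purity, and any preferential expansion would act in the same direction as the stipulated Notch effect. It could exaggerate the decrease but would not reverse it. Staining for Pax7, MyoD and a fibroblast marker would help if an exact change per myogenic cell were needed.

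A second consideration is that primary cells do not provide a fixed baseline. Over seven days, untreated satellite cells activate, express Myod1 and begin to differentiate, raising Myog. Myod1 can ease downward as myotubes mature, which might narrow its difference between the halves, but it normally remains well expressed in week-old cultures. Meanwhile, the treated cells meet immobilised Delta-like ligand 4, a presentation that provides the mechanical resistance needed to activate Notch and restrain both genes.

Normalised Myod1 and Myog should thus both be lower in the treated half of each preparation, with Myog probably showing the larger drop. With Gapdh unchanged, the treated samples will have higher target Ct values, positive ΔΔCt values and fold changes below one relative to their untreated partners.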